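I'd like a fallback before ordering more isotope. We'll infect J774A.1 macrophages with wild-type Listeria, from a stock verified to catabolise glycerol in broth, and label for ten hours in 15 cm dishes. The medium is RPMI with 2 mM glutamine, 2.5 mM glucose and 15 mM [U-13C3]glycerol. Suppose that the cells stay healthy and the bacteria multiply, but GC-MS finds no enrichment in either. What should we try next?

Most people would first ask whether the strain has lost its glycerol pathway, but your broth test answers that.

The difference from broth is that another cell now handles the tracer first, with a competing fuel available to it. A fuel that a cell prefers can do more than dilute an alternative: it may stop the alternative being taken in at all. Both the cell and its occupants then grow happily on unlabelled carbon.

In your dishes that competitor is glucose. Even at 2.5 mM it can abolish glycerol labelling in these macrophages and their Listeria, so the double blank is what I would expect. Inhibition of host uptake is the probable cause, although it hasn't been demonstrated. You could waste isotope on longer incubations, or wrongly decide that the bacteria give up glycerol inside cells.

Remove the glucose, preferably on your first attempt. Expand the macrophages in normal medium, wash at infection, and use glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine for that and all later changes. Cut the incubation to about six hours, because the cells are harmed by going without glucose for long, and compare viability and bacterial counts with a glucose-fed dish. Analyse the two protein fractions separately. With this short glucose-free exposure, expect around 12% excess in bacterial alanine, against only a percent or two in host amino acids.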